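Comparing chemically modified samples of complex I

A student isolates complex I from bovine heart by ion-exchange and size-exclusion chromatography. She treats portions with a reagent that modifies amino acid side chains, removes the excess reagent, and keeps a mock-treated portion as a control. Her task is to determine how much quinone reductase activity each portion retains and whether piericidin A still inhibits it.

The natural first choice is the NADH:decylubiquinone assay, and it is the correct one here. It becomes unreliable when the starting material contains the alternative dehydrogenase NDH2, as Yarrowia does. That enzyme can co-purify and contribute piericidin-insensitive turnover, which makes deamino-NADH necessary. Cattle, like other mammals, have no NDH2, so ordinary NADH serves.

Each sample is diluted to 0.5 µg/mL in 20 mM Tris-HCl (pH 7.5), 250 mM sucrose, 0.15% asolectin and 0.15% CHAPS at 32 °C. Decylubiquinone is supplied at 200 µM, with or without 1 µM piericidin A, and 200 µM NADH starts the reaction. The linear decrease in A340 minus A380 gives the specific activity:

Activity (µmol/min/mg) = |ΔA/min| / (4.81 mM⁻¹ cm⁻¹ × path length in cm × enzyme in mg/mL).

The inhibited control sets the background, and rates clearly above it can be compared directly with the uninhibited control. If a modified sample remains well above background despite piericidin, an inhibitor titration will establish whether its sensitivity has changed.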